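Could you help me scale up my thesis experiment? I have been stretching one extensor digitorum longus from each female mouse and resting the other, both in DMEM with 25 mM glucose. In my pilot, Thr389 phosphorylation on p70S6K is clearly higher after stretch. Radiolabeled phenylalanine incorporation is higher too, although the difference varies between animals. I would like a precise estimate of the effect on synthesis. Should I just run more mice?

The natural first move is to size a larger experiment from the pilot, and here that is correct. Extra animals can be wasted when phosphorylation climbs but incorporation stays flat, as can happen in Krebs-Henseleit buffer despite added glucose and amino acids. You already use high-glucose DMEM and your incorporation responds, so carry on.

1. Calculate the stretched-minus-resting difference for each pilot mouse. Use the mean and standard deviation of those differences to plan a paired design with the power and precision you need. Leave some margin, because pilot estimates are rough.
2. Randomize which leg is stretched. Hang both muscles at optimal length, roughly 13.5 mN of passive tension, in your present medium at 37 °C, gassed with 95% O₂/5% CO₂.
3. Let them settle for 30 minutes, and supply fresh medium each half hour.
4. Give one muscle intermittent 15% stretch over 90 minutes while the other stays at its starting length.
5. Label during the closing 30 minutes with 10 µCi/mL ³H-phenylalanine. Add 2.3 mM unlabeled phenylalanine to bring DMEM's 0.4 mM to 2.7 mM, and keep a sample of this solution.
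6. Give the muscles three ice-cold PBS rinses and homogenize them in 10% trichloroacetic acid. After five or more pellet washes, solubilize for an hour at 55 °C in 0.15 M NaOH.
7. Compute A/(B × 0.5), where A is cpm per mg protein and B is cpm per nmol phenylalanine in the saved solution. This gives nmol per mg per hour.
8. Report the mean paired difference with its confidence interval.

Keep any further blotting experiments in the same DMEM, using p70S6K Thr389 and 4E-BP1 Ser64 as markers. Some scatter between mice is normal, and replication is the appropriate way to narrow your estimate.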